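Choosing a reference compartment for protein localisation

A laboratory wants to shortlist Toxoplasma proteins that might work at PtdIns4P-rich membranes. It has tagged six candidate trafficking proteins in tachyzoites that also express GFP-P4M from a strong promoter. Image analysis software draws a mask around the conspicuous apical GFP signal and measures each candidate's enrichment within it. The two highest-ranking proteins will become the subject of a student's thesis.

The ranking is useful only if the masked compartment exists without the reporter. Strongly expressed P4M often creates an apical cluster of undersized vesicles loaded with dense granule cargo. It sits about where the Golgi is expected, so a protein trapped there can be mistaken for a resident of a native PtdIns4P membrane. Growth, egress, micronemes and rhoptries give no warning. Establish the reference before ranking anything.

1. Test the cargo first, as this matters most. Stain GRA3 in reporter parasites, reporter-free parasites and parasites expressing non-binding P4M K568A. Viewing only GRA3, score granules as dispersed, clustered or absent in at least 50 vacuoles per group in each of three replicates. Clustering specific to the binding reporter disqualifies the mask. A diffuse mutant signal alone settles nothing.
2. Change to a single weak-binding domain such as GOLPH3. Group cells by total fluorescence and accept only groups whose granules match reporter-free cells.
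3. Co-stain the trans-Golgi with TgSORTLR. Native labelling includes a juxtanuclear stack overlapping this marker, plus small apical puncta. An induced spot follows GRA3 instead.
4. Note the cell-cycle stage. P4M moves to the Golgi as division starts while the cargo cluster remains, so the mask can change identity.
5. Confirm suspect clusters by measuring GRA3 secretion at fixed imaging settings. With I as mean intensity, A as area and "membrane" as the vacuole membrane, the secreted fraction is [(I_membrane − I_parasite nucleus) × A_membrane] / [(I_whole vacuole − I_background) × A_whole vacuole]. Expect affected parasites to lose about half. Electron microscopy can distinguish the roughly 150 nm vesicles from 250 nm granules.
6. Redraw the masks in undisturbed cells and rank the candidates again, checking each protein's distribution without the reporter too.

The resulting overlap supports residence at Golgi or post-Golgi membranes. It does not show how the lipid is divided between them.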